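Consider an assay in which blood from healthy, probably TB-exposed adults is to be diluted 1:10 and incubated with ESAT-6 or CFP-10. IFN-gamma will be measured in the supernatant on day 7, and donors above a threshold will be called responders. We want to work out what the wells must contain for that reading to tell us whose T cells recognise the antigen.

Start by writing the reading as a rough sum:

IFN-gamma = background + specific response + nonspecific response to the preparation.

The second term needs both responsive T cells and an effective stimulus. A low reading therefore implies absent recognition only if the stimulus works in this culture. Peptide pools meet that condition in overnight ELISpot, yet give little or nothing in most donors' seven-day diluted blood, possibly because proteases destroy them too soon. Recombinant proteins give far more. Hence the stimulus should be protein, at 5 µg/mL in 1 mL.

Protein may also enlarge the third term, through endotoxin. Estimate that contribution with an irrelevant protein, identically prepared and similar in endotoxin, and derive the threshold from unexposed donors.

Finally, the difference between formats is not consistent across laboratories, so it must be measured locally. Run both formats and the irrelevant protein for seven days on known responders and unexposed donors, verifying the pool overnight. Resolve any control signal, then adopt protein unless the peptides also work at day 7.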